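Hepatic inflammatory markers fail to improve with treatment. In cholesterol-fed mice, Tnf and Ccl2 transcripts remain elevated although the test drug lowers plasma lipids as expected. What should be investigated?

Measure liver cholesterol first, both free and esterified, along with triglyceride. Dietary cholesterol can keep accumulating in the liver and activating macrophages while plasma lipids fall, especially if the drug blocks VLDL secretion. If stores remain high, try less dietary cholesterol (about 0.2%) or use ezetimibe as a positive control. Check the diet for cholate, which promotes inflammation itself.

If liver lipids have fallen, resolution may simply lag, so sample again four to eight weeks later and stain for macrophages. Check ALT, histology and drug-treated chow controls for drug injury, and lower the dose if it appears.

Include untreated chow controls and two stable reference genes to size the elevation reliably. If it remains unexplained, investigate gut-derived endotoxin and measure oxidized LDL per mL of plasma. Greater oxidation of the remaining particles can offset a fall in LDL, though this is uncertain in cholesterol-fed mice.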